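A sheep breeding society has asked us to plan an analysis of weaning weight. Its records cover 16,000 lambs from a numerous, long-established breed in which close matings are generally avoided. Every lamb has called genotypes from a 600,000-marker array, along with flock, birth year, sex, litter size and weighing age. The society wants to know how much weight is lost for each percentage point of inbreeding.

The predictor will be F_ROH, calculated as the summed length of runs of homozygosity divided by the sheep autosomal length. Long runs make untyped rare recessives homozygous too. If those alleles drive the loss, the convenient F_UNI coefficient will understate it, since incidental homozygosity at common markers leaves only about var(F_ROH)/var(F_UNI) of the slope.

1. We will filter unimputed, unpruned autosomal calls at 5% minor allele frequency and 3% missingness per marker and lamb.
2. Initial PLINK runs will require 1,500 kb, 50 SNPs, at most 50 kb per SNP and no gap above 1,000 kb. Each 50-SNP window may contain one heterozygous and five missing calls.
3. These are human settings, so we will revalidate them using simulated sheep genotypes with known shared segments.
4. We will regress weight on F_ROH, the recorded factors and ten principal components, allowing for relatedness, and multiply the slope by 0.01.

Support for F_ROH is not uniform, and breeding can make harmful alleles common. The analyst must therefore also fit it alongside F_UNI (`--ibc`) and reconsider if F_UNI carries the effect.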